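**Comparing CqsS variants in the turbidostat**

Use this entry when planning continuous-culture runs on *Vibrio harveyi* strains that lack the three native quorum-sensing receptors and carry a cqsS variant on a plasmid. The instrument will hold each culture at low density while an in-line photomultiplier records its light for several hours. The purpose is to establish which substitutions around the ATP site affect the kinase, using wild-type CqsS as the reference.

Each trace arises at the end of a signaling chain: CqsS phosphorylates itself, passes phosphate downstream, and thereby shuts off light production. Plasmid-expressed variants with severely reduced autophosphorylation in vitro can still shut it off completely. Longer recording improves precision but cannot separate two strains that are both fully repressed.

1. Run wild type, inactive N320A and weakened H324A first. This shows whether your conditions distinguish a weak kinase from a normal one.
2. If H324A overlaps wild type, compare all three at native and reduced expression. Lowering expression is an unproven remedy, so adopt it for screening only if H324A actually separates.
3. Immunoblot bright variants, because missing protein mimics a dead kinase.
4. Above all, purify the variants with normal traces, incubate them with [γ-32P]ATP, and compare gel bands with equally loaded wild type. This finds defects that the light misses. Repeat it, and do not quote band differences as rates.
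5. Log a normal trace with faint labeling as "impaired in vitro." Withhold any verdict of "no effect" until step 4 is complete.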